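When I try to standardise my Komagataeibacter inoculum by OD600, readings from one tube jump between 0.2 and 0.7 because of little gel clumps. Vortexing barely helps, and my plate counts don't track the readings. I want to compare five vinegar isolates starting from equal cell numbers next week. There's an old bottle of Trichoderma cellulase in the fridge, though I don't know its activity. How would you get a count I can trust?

Use the cellulase. Your cells are trapped in cellulose, so clumps scatter light erratically and each gives just one colony. Old enzyme often works, and you can test it overnight.

1. Dilute it tenfold in 50 mM citrate buffer at pH 5 (or dissolve powder at 10 mg/mL) and filter sterilise. Add this stock to clumpy culture at 1, 5 and 10% by volume, alongside an untreated control, and shake at 30 °C. Choose the lowest dose that clears the clumps, or order fresh enzyme if none does.
2. Grow all five isolates in shaken Hestrin-Schramm medium with that dose for one to three days, until turbid. Check dispersal under a microscope.
3. Pellet at about 4,000 g for ten minutes and wash twice in fresh medium, since leftover enzyme would reduce cellulose yields.
4. Read dilutions at OD600 0.1 to 0.4. Repeat samples should agree within about 5 to 10%.
5. Plate serial dilutions this week, as colonies take three to five days. Calibrate each isolate separately, because viable cells per OD unit can differ.

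On the day, prepare fresh cells the same way, adjust to equal calculated counts and plate each inoculum to confirm. Start from stocks, as repeated shaken passages select for cellulose-negative mutants. If an isolate plates poorly, as vinegar isolates can, standardise all five with a counting chamber instead.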